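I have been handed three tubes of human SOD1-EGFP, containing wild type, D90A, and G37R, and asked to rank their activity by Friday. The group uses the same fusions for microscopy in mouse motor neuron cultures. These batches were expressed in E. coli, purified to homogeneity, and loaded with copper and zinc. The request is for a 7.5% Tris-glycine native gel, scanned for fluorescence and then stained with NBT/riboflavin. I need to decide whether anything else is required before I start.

EGFP causes trouble on this gel when the sample is mouse cell lysate, because endogenous SOD1 runs close to the fusion and adds to its clearing. That would call for tdTomato. My tubes hold purified protein, so there is no host enzyme to overlap, and I can use the EGFP fusions as supplied.

I will pick a loading at which both signals are linear, scan, and stain. Then I will divide background-subtracted clearing by the matching fluorescence and rank the variants relative to wild type on the same gel.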